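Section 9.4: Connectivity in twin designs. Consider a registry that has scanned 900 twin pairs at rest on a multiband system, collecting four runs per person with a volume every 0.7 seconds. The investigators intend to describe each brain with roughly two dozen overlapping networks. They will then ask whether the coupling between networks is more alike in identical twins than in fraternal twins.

Broad networks contain parts with different time courses. Merging them probably introduces false edges that vary between people, muddying any twin comparison. Fit stochastic PROFUMO with 100 and 150 modes alongside the coarse model. The broad networks persist, their parts gain overlapping modes, and partial correlations typically become sparser and much more consistent. Count the usable modes first, since classic PROFUMO can discard all but about 40 and upgrading alone may not prevent losses. Because the group prior might also raise similarity, confirm the result using time courses estimated without it.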